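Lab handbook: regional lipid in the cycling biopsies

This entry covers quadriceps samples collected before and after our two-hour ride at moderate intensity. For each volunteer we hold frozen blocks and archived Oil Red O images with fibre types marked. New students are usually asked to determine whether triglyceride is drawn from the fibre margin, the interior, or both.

1. Do not answer from the archive alone. Oil Red O exaggerates the margin's share and can make fibre-wide depletion look marginal, however reproducible the images are.
2. Cut new sections for BODIPY 493/503, because it can reveal interior losses that the archive misses. This step matters most.
3. Put paired biopsies on one slide to equalise handling. Fix, label laminin and fibre type, then stain for 20 minutes, protected from light.
4. Image within about a day, before droplet counts decline. Use 488 nm excitation and log the emission window so others can match it.
5. Analyse at least 13 fibres per type per biopsy, because fibres vary. Check 2 and 5 µm margins, since width changes which pool you capture.
6. Keep thresholds uniform and compute 100 × stained area / region area. Test region by time, because significance in just one region does not establish a difference.
7. Confirm that the change exceeds variation between serial sections. Take pivotal findings to electron microscopy, as evidence for BODIPY's accuracy remains thin.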